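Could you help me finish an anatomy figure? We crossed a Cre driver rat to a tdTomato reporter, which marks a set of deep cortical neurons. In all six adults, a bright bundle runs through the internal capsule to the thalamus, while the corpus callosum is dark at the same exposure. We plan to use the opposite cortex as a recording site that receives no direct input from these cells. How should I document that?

Test that assumption before recording. A reporter can reveal packed axons while leaving thin, scattered ones invisible, so your bright bundle does not show that you could detect a crossing pathway. Both hemispheres are also red, which makes arriving branches indistinguishable from local ones.

1. Inject a strongly expressing Cre-dependent green AAV on one side. A starting point from mice is 200 nL of AAV2-CAG-Flex-ArchT-GFP with three to four weeks of expression. Pilot the volume in your rats.
2. Cover several source areas, including the one you will study. Include large injections and record their spread, since a small negative injection says little.
3. Confirm that green cell bodies are red and confined to the intended layer and side.
4. Search serial sections through the callosum, the mirror-image cortex and your recording site. Branches may be visible even when you cannot find the crossing.

The evidence for such misses comes from one mouse line, so let your own green channel decide. If it shows nothing contralaterally, report that with the areas and injection sizes tested.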